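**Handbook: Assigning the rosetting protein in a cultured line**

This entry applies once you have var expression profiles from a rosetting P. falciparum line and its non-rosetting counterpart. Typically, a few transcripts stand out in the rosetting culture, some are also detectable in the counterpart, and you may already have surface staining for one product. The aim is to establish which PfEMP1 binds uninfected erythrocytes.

Selection enriches everything a rosetting cell displays, so a passenger can be exclusive to that line and stain nearly every mature infected cell.

1. Keep every abundant, enriched transcript, because non-rosetting cultures can weakly express the true adhesin.
2. Make all their NTS-DBLα domains and antibodies together, because repeating immunizations costs more.
3. Test erythrocyte binding and rosette disruption with controls, because staining cannot establish function.
4. Assign the adhesin where staining, binding and disruption agree, because single assays can mislead.
5. Check suspected co-display by cross-adsorption and two-color staining, because evidence for it remains sparse.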